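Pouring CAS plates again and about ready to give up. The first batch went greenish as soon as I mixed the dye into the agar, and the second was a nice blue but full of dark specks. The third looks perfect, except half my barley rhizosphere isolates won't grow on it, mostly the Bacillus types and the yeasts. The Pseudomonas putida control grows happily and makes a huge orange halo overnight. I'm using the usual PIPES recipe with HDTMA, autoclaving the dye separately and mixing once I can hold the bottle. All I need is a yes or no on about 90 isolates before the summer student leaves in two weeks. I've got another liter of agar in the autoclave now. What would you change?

Switch to a CAS overlay, and leave the dye out of the liter that's in the autoclave. HDTMA inhibits many Gram-positive bacteria and fungi, so your third batch is probably fine chemically. Growing the isolates first gets around the toxicity.

1. Pour that liter as plain growth plates, with the usual nutrient supplements and no added iron. It should make 40 to 50.
2. Spot four isolates per plate, well apart, giving spreading Bacillus their own plates. Include P. putida and an uninoculated plate in each run. Grow at 25 to 28 °C for two to three days, or longer for slow yeasts.
3. Make the overlay without nutrients. Per liter, use 60.5 mg CAS, 72.9 mg HDTMA, 10 mL of 1 mM ferric chloride in 10 mM HCl, 30.24 g PIPES and 9 g agarose. Autoclave the dye separately, as you do now.
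4. Adjust the PIPES to pH 6.8 before autoclaving, since wrong pH is the likeliest cause of your green batch. The specks were probably precipitated dye, so dissolve the HDTMA fully in warm water, then slowly stir the CAS and iron mixture into it. Combine dye and agarose from a 50 °C water bath.
5. Cool to about 45 °C and gently pour 10 mL over each plate. Keep a master plate, because the overlay may kill the colonies.
6. Read at one hour, four hours and overnight. Score an orange, yellow or purple zone as positive, provided the uninoculated plate stays blue. Record poor growth as untested.

Try the overlay on a P. putida plate and a blank tomorrow, while the rest grow. That leaves the second week for repeats.

For anything that still won't grow, use a low-iron, low-phosphate broth it tolerates, with vitamins for the yeasts. Mix 100 µL of supernatant with 100 µL of liquid CAS reagent, and compare with uninoculated broth at 630 nm after an hour.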